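A protein chemist would naturally assume that an antibody gripping one end of a molecule cannot bias measurements at the other. Yet HIV envelope protein purified with a shape-sensitive antibody shows fuller sugar attachment, even at distant sites, than the overall secreted population. Possibly molecules lacking sugars fold imperfectly and are captured less often.

In general, a purified fraction describes the molecules that passed the selection, and may say little about the rest.

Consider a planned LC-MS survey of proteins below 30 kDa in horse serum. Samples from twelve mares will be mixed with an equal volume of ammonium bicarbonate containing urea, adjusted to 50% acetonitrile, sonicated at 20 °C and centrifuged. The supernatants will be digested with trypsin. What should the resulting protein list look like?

Admission to this list requires passing a physical test, so abundance alone will not decide who appears. Staying dissolved corresponds to binding the antibody, and the pellet to the uncaptured protein, although the chemistry differs. The list will probably be heavy in albumin and may lack small proteins that the mares really have.

That forecast draws on particular knowledge of serum precipitation. Abundant proteins come down between about 50% and 60% acetonitrile. With water as diluent, small targets remain soluble at 60%, whereas phosphate or PBS makes them precipitate earlier, for reasons unknown. Extending this to bicarbonate and horses is a suspicion that needs checking.

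Start with 50 µL serum, 50 µL water and 150 µL acetonitrile. Omit urea, since the solvent supplies partial denaturation. Screen 45–70% in five-point steps, staining for albumin and blotting representative targets in pellet and supernatant. Adopt the lowest percentage that clears albumin while retaining them.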